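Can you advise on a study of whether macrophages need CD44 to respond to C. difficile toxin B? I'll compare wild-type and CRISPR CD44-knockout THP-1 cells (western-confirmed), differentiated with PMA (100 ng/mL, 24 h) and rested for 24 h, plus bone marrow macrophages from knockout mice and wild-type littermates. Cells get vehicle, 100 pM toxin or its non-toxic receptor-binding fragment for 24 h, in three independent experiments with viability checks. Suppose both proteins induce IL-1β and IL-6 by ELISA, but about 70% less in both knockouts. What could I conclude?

Toxin B has other receptors, including CSPG4 and Frizzled proteins, and permanent CD44 loss could conceivably lower their expression. To explain your result, though, a large secondary change would have to occur in both an edited human line and primary mouse macrophages. That is unlikely, and their agreement also argues against a clonal or off-target effect.

With comparable viability, you could conclude that macrophages need CD44 for most of their IL-1β and IL-6 response to toxin B. The fragment's activity indicates that the receptor-binding region can trigger this without glucosyltransferase activity. The remaining 30% or so is CD44-independent. Calling CD44 a direct receptor would take a binding experiment.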